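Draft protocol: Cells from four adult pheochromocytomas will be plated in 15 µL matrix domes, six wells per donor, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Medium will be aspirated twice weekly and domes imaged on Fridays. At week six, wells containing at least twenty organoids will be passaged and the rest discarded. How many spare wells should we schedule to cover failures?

Comments: The failure rate depends on a count taken within a boundary. When a distinctive group falls outside such a boundary, the rate partly reflects where the line was drawn. Heart attack mortality, for example, looks lower where emergency department deaths never enter inpatient records.

Your boundary is the dome, and these organoids can appear outside it from about two weeks. Meanwhile, cells inside contract into a dense cluster resembling a giant organoid. You could discard productive wells and plate spares to replace failures that never occurred. The evidence is too thin to supply a correction factor, so base the number of spares on whole-well counts:

1. Scan wall to wall at 4×, at plating and weekly.
2. Remove medium by hand from a clear spot, and inspect it.
3. Count inside and outside organoids separately, excluding dense clusters.
4. Keep slow wells, since first passage can take five to nine weeks.
5. At passage, save the medium and rinse the floor before dissolving the dome, keeping clusters separate.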